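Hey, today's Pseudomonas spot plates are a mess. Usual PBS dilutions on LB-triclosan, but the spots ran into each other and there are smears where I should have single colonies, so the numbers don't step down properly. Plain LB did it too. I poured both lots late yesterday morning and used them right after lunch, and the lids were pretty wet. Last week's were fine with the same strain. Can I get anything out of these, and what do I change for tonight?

Your plates were almost certainly too wet. They had only a couple of hours to dry, and surface moisture lets spots merge and Pseudomonas swim across the agar. Plain LB doing the same clears the triclosan as the cause of the smears.

You can count any spot that stayed separate and has distinct colonies, provided its replicates agree, but treat that as an estimate. Discard merged or smeared series. If you refrigerated the samples, replate from fresh dilutions and note the delay, since counts can drift overnight. Repeat any critical time points.

For tonight, use the leftover plates from yesterday or an older batch, and dry them with the lids off in the safety cabinet for about 30 minutes. Fresh ones may need 45 to 60, but stop before the agar wrinkles. Test with 10 µL of PBS, which should stay put and soak in within 10 to 15 minutes. Then spot 5 µL, well spaced, and leave the plates level until every spot has vanished. Incubate inverted, at 30 °C if they will be left long, so colonies stay small.

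If spots still run on dry plates, check that the agar was made at 1.5%, and fall back on spreading 100 µL per plate. If clean spots give fewer Pseudomonas on LB-triclosan than on plain LB, dilute in cool LB instead, since time in PBS can reduce recovery on triclosan. In future, pouring at about 50 °C and leaving plates on the bench for a day or two avoids most of the smearing.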